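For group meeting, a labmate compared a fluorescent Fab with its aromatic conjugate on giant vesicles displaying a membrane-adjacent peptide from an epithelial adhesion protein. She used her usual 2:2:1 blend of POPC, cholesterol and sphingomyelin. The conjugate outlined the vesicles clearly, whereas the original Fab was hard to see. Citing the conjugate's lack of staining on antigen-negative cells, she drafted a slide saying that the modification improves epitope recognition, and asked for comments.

Her negative control is a cell, but her test surface is naked lipid. An aromatic conjugate can ignore cells, probably thanks to their glycocalyx, while binding directly to vesicles. Cholesterol promotes this, so the outlines might appear without any epitope.

She should rebuild the vesicles with DSPE-PEG2000, expecting to need around 3 mol%. Because that estimate comes from just one Fab, she should try 0–5 mol% without peptide, preserving the 2:2:1 ratio. At her working concentration, she should score at least 20 vesicles per condition as equatorial brightness divided by background. The right coat is the lowest amount at which the conjugate reads like the original Fab.

With that coat, both proteins should be tested against blank vesicles, the epitope at one peptide per 250 lipids, and a binding-defective alanine variant. Her slide stands if the advantage persists only with intact epitope and the specificity agrees with antigen-positive and negative cells. Separately titrated PEGylated POPC vesicles carrying the epitope will check that the original Fab works, since cholesterol-rich membranes may restrict its access.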